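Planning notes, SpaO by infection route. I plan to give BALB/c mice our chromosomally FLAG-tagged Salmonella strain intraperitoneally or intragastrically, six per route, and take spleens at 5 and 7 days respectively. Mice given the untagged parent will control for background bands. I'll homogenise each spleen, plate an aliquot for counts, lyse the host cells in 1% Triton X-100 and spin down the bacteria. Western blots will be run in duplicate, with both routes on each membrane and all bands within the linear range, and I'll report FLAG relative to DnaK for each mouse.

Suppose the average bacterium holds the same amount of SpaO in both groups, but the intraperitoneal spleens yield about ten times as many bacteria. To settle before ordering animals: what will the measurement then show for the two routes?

The two routes will give about the same FLAG/DnaK ratio, within mouse-to-mouse scatter. If I load equal fractions of each pellet, both bands will be roughly ten times stronger in the intraperitoneal samples, and that factor will cancel when I divide one by the other. If I load equal bacterial numbers using the plate counts, the raw bands will look similar too.

This works because SpaO and DnaK come from the same bacteria in the same lane, so differences in burden, recovery and loading affect both together. All bands are in the linear range, and having both routes on each membrane keeps transfer and exposure comparable.

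The ratio does assume similar DnaK per bacterium, and DnaK is a stress-responsive chaperone. To create a false route effect, though, its average level would have to differ appreciably between the groups. Both are the same strain in the same organ and mouse background, several days into systemic infection and living largely inside phagocytes. DnaK is also abundant and stable, so I expect any difference from route or the two-day offset to be small beside the variation among mice. I will keep it as the denominator.

I can order the animals as planned, average the duplicate blots to get one ratio per mouse, and compare six values with six. The tenfold difference in burden will appear in the plate counts, which I will report separately.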